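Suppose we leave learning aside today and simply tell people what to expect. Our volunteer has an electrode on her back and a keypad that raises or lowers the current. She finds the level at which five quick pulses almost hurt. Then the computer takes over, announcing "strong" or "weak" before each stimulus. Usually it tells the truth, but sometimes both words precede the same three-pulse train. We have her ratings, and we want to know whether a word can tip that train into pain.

You might predict that three pulses will rarely hurt, since five did not. Be prepared for them to hurt most of the time. She has lost the keypad, she cannot be sure what is coming, and painful stimuli arrive in between. We don't know which change matters most, but the increase can outweigh both of your safety margins.

So treat her setting as a first guess. Have her aim for −5 or lower on a scale from −50 to +50, where zero is pain threshold, with a neutral word showing. Then rehearse the real sequence on pilot volunteers. Calculate the share of test ratings above zero for each word, and average the two. You want about half. If you get much more, try two pulses or −10, and check that the strong train still hurts. Those fixes are unproven, so rehearse again.

Can't she just reset the level between blocks? She should, but every reset carries the same bias. Her current can rise, looking like habituation, while her pain rises too. Plot both, and judge the words by their difference within each person.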